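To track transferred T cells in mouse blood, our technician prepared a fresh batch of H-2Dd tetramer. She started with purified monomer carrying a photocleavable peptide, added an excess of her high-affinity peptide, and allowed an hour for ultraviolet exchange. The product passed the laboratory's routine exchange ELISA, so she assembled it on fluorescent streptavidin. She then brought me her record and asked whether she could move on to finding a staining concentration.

An hour is too short when H-2Dd starts out empty and bound to TAPBPR. Peptide displaces that chaperone slowly, washing cannot strip it off, and the staining EC50 more than doubles or thereabouts. That route calls for ten equivalents of peptide overnight at 4 °C, followed by a gel showing loss of the TAPBPR band. Her starting material held a photocleavable peptide and never contained TAPBPR, so the concern does not apply. I approved the batch for its ordinary titration on cognate cells, with an irrelevant-peptide tetramer to measure background.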